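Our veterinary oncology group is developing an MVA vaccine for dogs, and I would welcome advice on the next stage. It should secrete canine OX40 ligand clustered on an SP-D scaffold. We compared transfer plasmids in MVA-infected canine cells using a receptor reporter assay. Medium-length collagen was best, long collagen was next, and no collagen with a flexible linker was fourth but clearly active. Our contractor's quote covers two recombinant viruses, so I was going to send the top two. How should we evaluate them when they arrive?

Change the order before you send it. Use one slot for the medium-length winner and the other for your best collagen-free design.

Your top two both depend on the cells making a collagen domain. Such fusions can look excellent when transfected into infected cells, then be scarce when the identical cassette is expressed from the virus. A lower-ranked fusion lacking collagen can end up giving much more active medium. You could therefore pay for two viruses with the same weakness, and repeating the transfections would give no warning. This behaviour is known only for one partner in Copenhagen vaccinia, with no established mechanism. It is untested for MVA and your ligand, which is why the winner still deserves its slot.

Here is how I would proceed.

1. Check that the collagen-free construct keeps the SP-D N-terminal peptide and coiled coil, which let it oligomerise, and that the linker lies between the coil and the ligand.
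2. Have both viruses made at once, and store your remaining screening supernatants in frozen aliquots.
3. Obtain insert sequences and titres. Infect your canine cells with each stock side by side, using one multiplicity and one harvest time, and repeat on separate days.
4. Run dilution series of the new and stored supernatants together. For each, find the dilution factor that gives a chosen signal on the rising part of the curve. Divide one design's value by the other's, separately for plasmids and viruses, to see whether the order held.
5. Compare secreted protein on a reducing western blot with an antibody recognising the same epitope in both. A faint band points to yield, whereas a normal band with weak signalling points to function or assembly. A non-reducing gel will reveal only multimers held by disulfides.
6. Confirm growth comparable to empty MVA in permissive cells, such as chicken fibroblasts.

Then take forward the virus that reliably gives more activity per volume, even if its plasmid came fourth.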